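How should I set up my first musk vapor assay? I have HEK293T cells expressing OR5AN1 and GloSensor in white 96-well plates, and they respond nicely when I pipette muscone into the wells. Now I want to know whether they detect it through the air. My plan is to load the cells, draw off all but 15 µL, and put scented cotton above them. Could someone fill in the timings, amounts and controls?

Change the 15 µL to 50 µL, and use that amount in every well. A thin layer shortens the diffusion path, yet it weakens the response. Even at 20 µL, expect only around a third of the peak. Muscone's hydrophobicity is no reason to go lower. Drying, osmotic stress or having less reporter substrate could be responsible, though the cause is unsettled.

1. Load the cells in CO2-independent medium with 4% GloSensor reagent for two hours at 37 °C.
2. Leave 50 µL per well, a depth of about 1.6 mm. Pipette carefully, because uneven volumes can look like receptor differences.
3. Position a 7 mm cotton ball clear of the liquid in each well, and let the plate equilibrate in the reader for 20 minutes.
4. Add 150 µL of aqueous odorant to the cotton, beginning at 100 µM. Record every five seconds for one hour.
5. Put forskolin on the cotton in control wells. It is nonvolatile, so a response suggests dripping or wicking.

The support for 50 µL is narrow, and more might be better. To check, vary the volume in 10 µL increments, going above 50 µL if the cotton remains clear. At every time point, subtract unstimulated wells of matching volume. Divide that difference by the peak difference at 50 µL and multiply by 100. Compare peaks over at least three independent experiments.

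In parallel wells, add forskolin straight into the medium, at the same final concentration for each volume. If this response also drops in shallow wells, suspect the cells or reporter rather than vapor delivery. Look at raw baselines too, since a dim well can give a misleadingly large fold change. Repeat the series if you switch to very short exposures, a humidified chamber or another reporter.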